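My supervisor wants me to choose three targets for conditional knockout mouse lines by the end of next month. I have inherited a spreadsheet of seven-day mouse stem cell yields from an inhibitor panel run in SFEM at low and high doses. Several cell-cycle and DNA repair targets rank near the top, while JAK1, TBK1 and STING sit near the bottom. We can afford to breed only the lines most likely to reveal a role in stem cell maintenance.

My shortlist depends on whether those low ranks mean anything. All three targets connect to interferon signaling, and every count came from albumin-containing medium. SFEM favors differentiation and inflammatory cytokine output, which might make up for the inhibited pathway. The high-dose column doesn't reassure me, because masking can persist as the dose rises.

Before ordering mice, I'll retest those targets and the current leaders in albumin-free polyvinyl alcohol (PVA) medium, where the cytokine background is low. Each donor will supply treated and vehicle wells in both PVA and SFEM. I'll choose doses in PVA, use two inhibitors per target, and assay supernatants to confirm the difference in inflammation.

From absolute day 7 stem cell numbers, I'll get R = treated/vehicle. If log(R in PVA) − log(R in SFEM) is reliably below zero across donors, that target goes back into contention.

I can't assume these particular targets were masked, and albumin could have reduced drug exposure, so I'll check target engagement in both media. Culture also may not predict dormant marrow cells. My recommendation will show both rankings and say so.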